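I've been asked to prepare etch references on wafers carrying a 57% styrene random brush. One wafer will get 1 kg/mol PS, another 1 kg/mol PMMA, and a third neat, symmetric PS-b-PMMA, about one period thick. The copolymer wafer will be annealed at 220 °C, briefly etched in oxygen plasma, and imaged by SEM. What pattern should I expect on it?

Very short homopolymers appear in this job alongside a brush chosen by the ordinary neutrality rule, so I should ask whether the film matches the material behind that rule. Blended in heavily, such chains probably gather at the substrate and change which orientation costs least. On a roughly 70% styrene brush, those blends give horizontal cylinders and mostly vertical lamellae, against the expectation from neat films.

For that to happen, though, the short chains have to be inside the copolymer film. Mine will be on separate wafers. The third wafer carries only lamellar copolymer, which is exactly the material for which 55–60% styrene gives vertical domains, and 57% falls within that window.

I expect standing lamellae, seen from above as a fingerprint pattern. I'll keep the brush, and anneal, etch and image as planned.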